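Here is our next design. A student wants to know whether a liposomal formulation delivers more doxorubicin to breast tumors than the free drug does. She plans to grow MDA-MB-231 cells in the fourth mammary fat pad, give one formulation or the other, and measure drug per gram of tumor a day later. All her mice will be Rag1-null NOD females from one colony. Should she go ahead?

You may be tempted to ask her for flank groups, so recall when those are needed. They matter when you compare hosts. With this line, differences among Rag1-null strains show up beneath the skin and escape detection in the fat pad. Remove integrin α11 from the host, and the detectable effect is in the fat pad instead. Someone who looks in only one place can wrongly announce that the host makes no difference.

Now look at her animals. They share a strain and a genotype, and what changes between groups is the formulation. She has no host comparison for the site to conceal. Adding the flank would double her groups to guard against a mistake that her design cannot make.

So the ordinary fat pad experiment is reasonable. She should randomize mice with comparable tumors to the two formulations, give equal doxorubicin doses, and collect the tumors at the same interval. Then she should weigh them, assay the drug and compare concentrations. Tell her to proceed with the fat pad alone.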